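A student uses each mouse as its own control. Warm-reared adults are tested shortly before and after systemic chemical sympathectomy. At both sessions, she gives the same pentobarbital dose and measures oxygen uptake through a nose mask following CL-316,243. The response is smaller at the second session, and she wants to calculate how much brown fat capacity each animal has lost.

Systemic treatment also denervates the heart and vessels.

1. Why doesn't pairing protect her estimate? Anesthesia probably restricts oxygen delivery more after sympathectomy, so unchanged fat can appear weaker. This mechanism remains unproven.

2. How should she measure instead? She should use conscious mice in metabolic cages at 33 °C. After 90 minutes of acclimation, a saline injection, and settling, she gives CL (1 mg/kg subcutaneously) and measures the sustained rise.

3. What would implicate the fat itself? Reduced respiration in freshly digested brown fat, compared with untreated controls, would show a defect independent of circulation.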